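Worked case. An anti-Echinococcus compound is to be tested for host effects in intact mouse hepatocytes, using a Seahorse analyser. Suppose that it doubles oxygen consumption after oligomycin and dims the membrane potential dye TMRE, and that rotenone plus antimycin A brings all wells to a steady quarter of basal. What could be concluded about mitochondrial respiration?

Any estimate of the mitochondrial share relies on inhibitors to reveal the background. It goes wrong when they leave respiration running, because real signal is then subtracted. Intact Echinococcus multilocularis germinal layer cells can show this unexplained insensitivity, and their uncoupling is then measured as a fractional rise over the pre-injection rate, confirmed by depolarization.

Here, however, the cells are mammalian, and the inhibitors produce a clear plateau within the usual 20–30% of basal. The ordinary correction applies.

Subtract each well's plateau from its earlier readings, and report about three quarters of basal consumption as mitochondrial. Compare the corrected response with vehicle controls. Faster respiration with ATP synthase blocked, together with reduced membrane potential, supports uncoupling in the host cells.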